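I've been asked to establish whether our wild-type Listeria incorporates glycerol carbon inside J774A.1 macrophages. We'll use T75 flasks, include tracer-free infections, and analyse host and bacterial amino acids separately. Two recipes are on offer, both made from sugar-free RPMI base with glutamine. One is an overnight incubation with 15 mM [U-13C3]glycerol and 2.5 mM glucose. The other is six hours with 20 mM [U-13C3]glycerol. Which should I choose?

Natural 13C masquerading as incorporation is the standard worry, but the tracer-free infections will give me that baseline with either recipe.

The first looks kinder to the cells and allows more time for label to build up. Yet its kindness consists of giving a favoured nutrient to the very cell that has to pass my tracer along. An ingredient added to keep a carrier comfortable can also change what it imports. The culture then passes every health check while the measurement fails.

In my flasks the carrier is the macrophage and the comfort is glucose. If glycerol stays outside, I'll find unlabelled bacteria in excellent cultures and be tempted to report that they don't use it. I might have guessed that a sixfold excess of glycerol would be enough, but in this line it isn't. That mixture can leave both host and bacterial amino acids unlabelled. The 2.5 mM glucose probably interferes with uptake, although the mechanism hasn't been measured.

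So I'll take the second recipe, and rely on its short duration to limit the harm from glucose withdrawal. The cells stay in ordinary medium until infection. Then I'll wash them into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, and keep glucose out of subsequent changes. At about six hours I'll harvest, check viability and bacterial numbers against a glucose-fed flask, and look for bacterial enrichment clearly above the host's, especially triply labelled aspartate.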